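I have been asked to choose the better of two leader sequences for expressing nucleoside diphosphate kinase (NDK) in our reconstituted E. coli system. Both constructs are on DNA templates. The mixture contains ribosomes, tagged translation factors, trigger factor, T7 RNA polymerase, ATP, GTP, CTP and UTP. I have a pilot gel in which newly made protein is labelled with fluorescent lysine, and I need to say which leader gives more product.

My first thought is whether host NDK in our stocks could matter. It does when a reaction receives only CDP and must rely on freshly translated NDK for its CTP. Contaminating enzyme then does the gene's job. In that case I would drop purified NDK and trigger factor, since this dispensable chaperone can retain NDK activity through stringent repurification. I would also put the other proteins through two affinity columns and wash the ribosomes with salt and detergent.

But CTP is already in this recipe. Transcription does not wait for the new enzyme, and I am measuring labelled protein, to which unlabelled host NDK adds nothing. Extra cleaning could simply cost me the yield I need to see bands.

So I will use the mixture as it is, with trigger factor. I will run both templates at equal molar concentrations in replicate, alongside a reaction without template. After checking that the band intensities fall within the scanner's linear range, I will subtract background and choose the leader that consistently gives more full-length protein.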